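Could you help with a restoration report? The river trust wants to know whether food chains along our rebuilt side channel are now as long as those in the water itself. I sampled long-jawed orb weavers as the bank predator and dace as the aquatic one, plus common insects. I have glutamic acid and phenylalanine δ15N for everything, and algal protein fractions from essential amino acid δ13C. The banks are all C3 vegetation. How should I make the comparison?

Most people would first run both predators through the standard trophic position equation. That would shorten your bank chain by about 0.75 levels and could suggest a failed recovery. Spiders seem to raise the glutamic acid minus phenylalanine difference, D, by roughly 1.9‰ instead of 7.6‰, and this bias will not cancel against a fish.

Start by giving each sample a baseline from its algal fraction f, using β = 3.4f − 8.4(1 − f).

For dace and insects, calculate TP = 1 + (D − β) / 7.64.

For orb weavers, calculate TP = 2 + (D − β − 1.89) / 7.64. The divisor stays at 7.64 because the links beneath the spider behave normally.

Then compare the predator means, propagating errors in f, the measurements and all constants. The spider term's standard deviation of 1.39‰ is shared by your spiders, so it will not average away.

That term is provisional, especially for web builders. Before advising the trust, confirm that the orb weavers land about one level above their diet-weighted prey, and mention that any spider-on-spider feeding remains undercounted.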